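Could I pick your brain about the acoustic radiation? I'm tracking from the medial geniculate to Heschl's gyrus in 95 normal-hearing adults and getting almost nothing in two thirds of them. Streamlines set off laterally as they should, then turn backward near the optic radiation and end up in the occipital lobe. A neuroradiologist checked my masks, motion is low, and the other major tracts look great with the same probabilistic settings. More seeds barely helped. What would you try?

Your streamlines are most likely being captured by the optic radiation and neighboring front-to-back fibers. The acoustic radiation is small and crosses these much larger bundles, so it often fails when everything else works. More seeds just repeat the wrong turn.

I'd first try the acoustic radiation protocol in FSL's XTRACT on five failures and five successes, with bedpostx modeling three fibers per voxel. It tracks in both directions and combines the results, which helps because leaving from Heschl's gyrus is often easier. In your own pipeline, seed both ends, require the opposite end, and add exclusions at the midline and on a coronal plane comfortably behind the thalamus and Heschl's gyrus. Exclusions only discard wrong streamlines, so expect a cleaner result but a low yield.

While that runs, view the fiber orientations at the turn. If a mediolateral population is present, adjust the tracking. With MRtrix iFOD2, try a cutoff around 0.05 and angles of 30 and 45 degrees, since too tight a limit loses the tract's own curve. If that population is missing, the model or data are the limit. Try multitissue CSD, or lower the ARD weight in bedpostx so weaker fibers survive. At b=1000 or with few directions, the crossing may be unresolvable.

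If streamlines get through but stop just short, extend the Heschl's mask about 2 mm into white matter, since even an anatomically correct mask can be hard to reach. A similar margin helps at the geniculate, provided you avoid the lateral geniculate. Judge success by the route, comparing it with the Jülich histological atlas, and then freeze the settings for everyone.

Failing that, use TractSeg-style or template methods only if they explicitly include this tract, or simply warp the Jülich map into each subject. Fixel measures along the mediolateral fibers will be more specific there than FA. Avoid analyzing only the successful third, which could bias your sample, or treating streamline counts as auditory connection strength.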